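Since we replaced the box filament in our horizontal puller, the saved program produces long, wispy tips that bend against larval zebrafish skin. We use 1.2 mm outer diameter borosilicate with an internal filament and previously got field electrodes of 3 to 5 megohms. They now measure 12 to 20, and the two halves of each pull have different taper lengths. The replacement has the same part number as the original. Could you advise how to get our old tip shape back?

The new filament is most likely running too hot for your saved program, and the unequal halves suggest it is also misaligned. Filaments with the same part number vary enough to need different heat settings.

Fix the alignment first. With the puller off and cool, clamp a capillary in place and check that it passes through the centre of the box, vertically and front to back. The box should be square, firmly clamped and directly over the air jet, typically 2 to 3 mm above it.

Next, run a ramp test with your usual glass, or your model's equivalent calibration. Set heat to the new ramp value, applying your previous offset if you know it, and leave everything else alone. Avoid the old setting, which could burn out the filament. If the halves still differ, nudge the filament along the glass axis relative to the jet until they match.

If the tips remain wispy, lower heat about 5 units at a time on a Sutter, staying within roughly 15 of ramp, then reduce velocity in small steps. Should that do little, check that the jet is blowing and the desiccant is fresh.

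Measure five pairs with your usual filling solution, and once they read 3 to 5 megohms, record the ramp value beside the program for the next replacement.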